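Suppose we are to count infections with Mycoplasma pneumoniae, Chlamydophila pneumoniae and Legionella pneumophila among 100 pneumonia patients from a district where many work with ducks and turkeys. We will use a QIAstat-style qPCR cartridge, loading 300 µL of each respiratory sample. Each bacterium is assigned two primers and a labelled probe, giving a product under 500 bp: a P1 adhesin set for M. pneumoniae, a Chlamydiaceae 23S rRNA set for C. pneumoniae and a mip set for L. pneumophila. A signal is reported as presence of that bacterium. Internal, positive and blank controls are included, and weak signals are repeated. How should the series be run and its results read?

The P1 and mip sets can identify their intended species, but a Chlamydiaceae 23S set detects the whole family. That includes C. psittaci, which causes pneumonia and is caught from ducks and turkeys. In this district it could account for a substantial share of the chlamydial signals, or even most, particularly as C. pneumoniae is usually uncommon. The controls would pass and repeats would agree, because the amplification is real. Psittacosis would be miscounted as C. pneumoniae, and an occupational source would be missed.

Run all 100 samples with the planned controls, repeat weak or invalid runs, and retain material for follow-up. Count valid P1 and mip positives as M. pneumoniae and L. pneumophila. Report 23S positives initially as “Chlamydiaceae detected”, and alert the clinician to possible psittacosis. Test each with species-specific PCRs for C. pneumoniae and C. psittaci, or by sequencing. Count only confirmed samples as C. pneumoniae, listing C. psittaci and unresolved positives separately.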